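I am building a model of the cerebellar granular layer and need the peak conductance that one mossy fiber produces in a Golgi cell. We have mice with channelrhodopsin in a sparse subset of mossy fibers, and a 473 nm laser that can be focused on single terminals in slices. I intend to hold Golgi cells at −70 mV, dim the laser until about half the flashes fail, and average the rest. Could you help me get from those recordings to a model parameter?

Change the light setting before you fit anything. At this synapse in mouse slices, currents following near-threshold flashes are smaller, later and less consistently timed than those following stronger ones. Even after removing failures, you could give your model less than half the conductance that brighter flashes would indicate. Labs do not all find the same thing, so the plan includes a test on your slices.

1. Block inhibition and center a 9 µm spot on a terminal. Deliver 100 µs pulses at 1 Hz, with 80–100 trials at each of several increasing energies.

2. Plot response amplitude against energy and find the plateau, where currents are large, stable and tightly timed. Repeat for every terminal, because the energy required varies about twentyfold. Expect roughly one trial in seven to fail even there.

3. At a few terminals, interleave 80–100 trials each of darkness, near-threshold light and plateau light, scoring all in the same 10–15 ms window. If small, late events are more frequent with dim light than in darkness, light evokes them and you should stay on the plateau. If the rates match, treat them as background, narrow the window and recompute the mean success. Your dim setting is usable only if its successes are as large as those on the plateau.

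4. Once amplitudes are collected, assess isolation. Add 15 µM 4-aminopyridine, switch to 1 ms pulses and move the spot in 2 µm steps. Responses should vanish beyond about 7 µm from the best point. This comes last because the drug raises excitability and can alter release. It cannot rule out a terminal above or below yours.

5. Convert each terminal's mean successful current with g = I/(V − E), where V is the holding potential and E is the synaptic reversal potential.

Plateau currents have not been proved to equal the true single-fiber amplitude, so describe the parameter as an optical estimate. Build the model's conductance distribution from those plateau values.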